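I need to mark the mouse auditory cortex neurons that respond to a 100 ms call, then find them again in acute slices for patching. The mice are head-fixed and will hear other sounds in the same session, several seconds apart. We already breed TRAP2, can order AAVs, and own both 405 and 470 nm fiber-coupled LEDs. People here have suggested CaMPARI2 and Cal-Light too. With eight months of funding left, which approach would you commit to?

I'd commit to CaMPARI2 with your 405 nm LED. It can separate sounds several seconds apart, and the red mark is immediately visible in live slices. TRAP2 integrates over hours, so it would also tag responses to the other sounds.

1. Inject AAV-hSyn-CaMPARI2, about 200 nl at each of two or three sites, and place a 400 µm fiber at the cortical surface. Allow three to four weeks. Violet penetrates poorly, so expect mostly layer 2/3 labeling.
2. Start with a one-second pulse from call onset, about 5 to 10 mW at the tip, for 50 to 100 trials, then titrate. Leave at least five seconds after other sounds and shield the eyes.
3. Pilot call-paired light against light during silence and light paired with another sound, since spontaneous activity also converts cells. If contrast is weak, try 250 ms pulses starting 500 to 750 ms after call onset, as convertibility can lag firing. That timing is uncertain in cortex, so compare it with the original at equal total light.
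4. Slice straight afterward, as the mark fades over a few days. Choose cells by red-to-green ratio, patch low-ratio neighbors for comparison, and avoid the DAPI channel, which causes further conversion.

Order the virus now and require clear separation from controls by month three. Cal-Light is better if you need a longer-lasting label or opsin expression, but balancing multiple viruses could consume your remaining time. If the pilot fails, fall back on TRAP2 with a separate session containing only the call.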